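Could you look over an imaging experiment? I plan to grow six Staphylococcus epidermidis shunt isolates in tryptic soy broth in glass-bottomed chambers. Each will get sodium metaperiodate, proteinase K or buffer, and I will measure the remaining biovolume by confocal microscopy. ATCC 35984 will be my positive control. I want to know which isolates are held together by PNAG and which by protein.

Add chambers treated with the PNAG-cleaving enzyme dispersin B (20 µg/ml, 30 minutes, 30°C), plus matched buffer chambers. In plate assays, some PNAG-dependent clinical biofilms survive periodate even while the control detaches, and imaging the residue would mislead you equally. Protease sensitivity won't settle it, since one biofilm can need both polymers.

Labs differ here, with some seeing no resistance, so compare periodate with dispersin B on all six before trusting it. Wherever dispersin B reduces biovolume beyond replicate variation, score PNAG dependence. If proteinase K also does, score the matrix as mixed.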